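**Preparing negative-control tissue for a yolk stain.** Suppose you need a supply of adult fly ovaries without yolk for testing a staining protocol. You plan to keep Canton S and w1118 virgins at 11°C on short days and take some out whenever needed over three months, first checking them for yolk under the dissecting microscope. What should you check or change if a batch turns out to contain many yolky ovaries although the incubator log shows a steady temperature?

**Likely cause.** The flies may be behaving normally, because cold storage does not keep either strain yolk-free. In Canton S, expect yolk in about half at 1–2 weeks, fewer than a tenth at 3 weeks, half again at 6–9 weeks and some 70% at 12. In w1118 it grows steadily more common, affecting about 40% by week 3. Replacing the incubator or waiting longer will not remove these patterns.

**Checks and remedy.**

1. Look up the batch's strain and time in the cold, and compare it with those figures.
2. Check the husbandry. The Canton S pattern applies to virgins transferred at 3–6 hours old to 11°C and 10 hours of light, with sucrose-yeast food replaced every three weeks. Older or mated females, other foods and other temperatures might behave differently, and need checking directly.
3. Test your scoring on newly eclosed females and on females kept one week at 25°C with 12 hours of light. None of the former and all of the latter should show yolk. Borderline oocytes can still be misjudged.
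4. For each background, randomly allocate one eclosion cohort to weeks 1, 2, 3, 6, 9 and 12. Allow at least four vials of about ten females per date.
5. Score blind, calling a female positive if any oocyte has reached stage 8. List the stages too, so that slight yolk deposition can be told from maturity.
6. Make sure replicate vials agree on the curve's shape. Harvest at a dip or within a sustained low period. If the curve only rises, change strains.

**Supply.** For a longer usable period, consider dilp5 or dilp2-3 mutants in the w1118 background, which remain more arrested than either strain through 9–12 weeks, provided a mutant suits your test. Otherwise, drop w1118, start staggered Canton S batches, and harvest each at 3 weeks, discarding the few ovaries with yolk.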